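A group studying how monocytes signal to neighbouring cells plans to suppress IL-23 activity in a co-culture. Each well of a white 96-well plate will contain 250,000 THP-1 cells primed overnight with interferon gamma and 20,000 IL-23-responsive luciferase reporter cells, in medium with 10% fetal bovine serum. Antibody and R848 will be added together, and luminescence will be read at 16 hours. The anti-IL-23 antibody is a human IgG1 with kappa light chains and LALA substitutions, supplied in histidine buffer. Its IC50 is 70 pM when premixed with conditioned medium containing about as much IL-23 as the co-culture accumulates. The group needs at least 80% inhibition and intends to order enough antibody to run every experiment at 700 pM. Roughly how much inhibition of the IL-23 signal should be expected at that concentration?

Your premix result, with a Hill slope of one, predicts 700/(700 + 70), or about 91% inhibition. Whether that transfers depends on what changes in the co-culture.

The amount of IL-23 is matched, so simple antibody depletion is an unlikely problem. Interferon gamma raises Fc receptor expression, but LALA greatly weakens that binding, and the histidine will be heavily diluted. Other induced cytokines might activate the reporter, although that would add a background rather than weaken neutralisation.

The premixing step is harder to dismiss, because it lets the antibody bind before any receptor sees the cytokine. In your wells, it must intercept freshly secreted IL-23. Assuming an association rate of 10^6 per molar per second, capture at 700 pM occurs at 10^6 × 7 × 10^-10 = 0.0007 per second. A new molecule therefore stays free for about 1/0.0007, or 1,400 seconds.

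That many THP-1 cells will settle into a crowded layer around the reporters. With a diffusion coefficient near 100 µm² per second, crossing 20 µm takes roughly 20²/(6 × 100), or 0.7 seconds. IL-23 can thus reach neighbouring receptors long before capture, even with antibody present from the start.

The antibody should still neutralise cytokine accumulating in the bulk medium. However, free IL-23 would persist over a distance of about √(100 × 1,400), or 370 µm, from the cell layer. How much signal this sustains depends on the secretion rate, the true association rate and reporter saturation, none of which the premix IC50 establishes.

I would expect inhibition well short of 91%, with about half as a rough planning guess. That figure is very uncertain, but I think you are more likely than not to miss 80%.

Before placing the full order, titrate a small amount in the actual co-culture from 0.07 to 700 nM, using the high-dose plateau to estimate the IL-23-independent background. Then order for the concentration that comfortably exceeds 80%, which could be in the tens of nanomolar.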